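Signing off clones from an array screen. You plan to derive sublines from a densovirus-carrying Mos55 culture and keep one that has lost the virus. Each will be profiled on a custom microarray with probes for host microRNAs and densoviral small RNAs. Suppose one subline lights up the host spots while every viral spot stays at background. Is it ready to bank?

Its status is still undetermined. Mos55 cells can be RT-PCR-positive for densovirus with no viral small RNAs detectable by sequencing, even when another stock makes many, and your array depends on those same RNAs.

Test the subline itself by RT-PCR for two viral regions and a host gene. Compare untreated, DNase-treated and RNase-treated RNA to tell transcripts from viral DNA. Include a known positive and reactions omitting template or reverse transcriptase. Reject a confirmed positive as infected, and bank the subline as "densovirus not detected" only after a negative with working controls.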